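A standard setting suits the material it was developed on, and may shortchange material prepared differently. Fat cells adapted to 31 °C, for instance, reach a higher maximal respiration than ordinary ones when both are measured at 31 °C. At the customary 37 °C that lead can disappear, for unknown reasons, so the assay temperature hides a real capacity.

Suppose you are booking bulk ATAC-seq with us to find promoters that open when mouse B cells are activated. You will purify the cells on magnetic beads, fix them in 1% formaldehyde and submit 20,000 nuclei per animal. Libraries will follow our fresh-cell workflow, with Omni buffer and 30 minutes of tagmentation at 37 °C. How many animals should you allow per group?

That number depends on signal strength, and your signal will come from altered material run at an inherited setting. Whenever preparation moves the optimum, the default understates what a sample can deliver. Your fixed nuclei correspond to the cool-adapted cells, though only in pattern. If their promoters stand out poorly, you could miss modest changes or spend animals making up for it.

The direction has to come from experience with chromatin. In fixed human lymphoblastoid nuclei, tagmenting at 55 °C raises transcription start site (TSS) enrichment about 1.5-fold, whereas it lowers it in native nuclei. We suspect, but don't know, that mouse B cells behave similarly.

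Before settling group size, send us fixed pilot samples to split between 37 °C and 55 °C for 30 minutes. We will compare TSS enrichment, mitochondrial fraction and nuclear reads in a pooled peak set. If 55 °C improves your promoters, accept some extra mitochondrial reads and slightly less enhancer coverage, estimate replicates from the variation between animals at that temperature, and use it throughout.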